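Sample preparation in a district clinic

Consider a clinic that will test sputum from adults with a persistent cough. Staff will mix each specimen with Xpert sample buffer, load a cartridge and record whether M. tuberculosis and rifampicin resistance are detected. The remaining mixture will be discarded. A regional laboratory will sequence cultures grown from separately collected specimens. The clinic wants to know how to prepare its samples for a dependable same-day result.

The clinic should follow the manufacturer's procedure unchanged.

The choice of this buffer matters when the treated material is meant to become a sequencing library. Extracts of tuberculosis cultures made with Xpert buffer and heat fail library preparation, for unknown reasons, even when they hold plenty of DNA. A sequencing laboratory seeking a quick extraction can instead use GenoLyse with ethanol precipitation and bead clean-up. For uncontaminated, DNase-treated primary cultures and Illumina DNA Prep, that maps about as well as CTAB. Because the evidence is limited and a PCR band is no guarantee, such a laboratory compares mapping and depth on its own cultures before switching.

In this clinic, however, everything that touches the buffer goes into a cartridge or into the waste. The regional laboratory's genomes come from other specimens. The buffer is being used for the test it was designed for, and its failure in library preparation has no bearing on that result.

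The routine is as follows.

1. Label the specimen and check that it meets the test's acceptance requirements.
2. Add sample buffer in the ratio that the manufacturer specifies for the specimen type, and close the container securely.
3. Mix and incubate as directed, checking that the sputum has liquefied.
4. Transfer the specified volume into a labelled cartridge and start the run within the permitted time.
5. Confirm that the internal controls are acceptable, and report detection and rifampicin resistance. Handle invalid or indeterminate results according to the instructions.
6. Dispose of the leftover mixture and cartridge as clinical waste, and send the separate culture specimen without adding buffer.

The cartridge carries out its own extraction and amplification, so the clinic needs no precipitation, bead clean-up, additional PCR or sequencing comparison. It should go ahead with Xpert sample buffer as supplied.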